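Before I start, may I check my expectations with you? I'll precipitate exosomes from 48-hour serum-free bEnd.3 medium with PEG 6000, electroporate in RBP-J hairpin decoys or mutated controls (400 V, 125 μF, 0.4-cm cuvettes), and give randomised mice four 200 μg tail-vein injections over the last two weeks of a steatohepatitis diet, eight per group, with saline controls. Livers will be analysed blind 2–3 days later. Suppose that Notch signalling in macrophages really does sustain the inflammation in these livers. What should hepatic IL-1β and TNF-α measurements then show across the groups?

The decoy mimics RBP-J's DNA binding site, diverting it from Notch target genes, and intravenous exosomes are largely cleared by liver and spleen macrophages, which suits your purpose. The pulse could fuse or aggregate some vesicles, but would that stop delivery? At 1 kV/cm, wholesale destruction of such small vesicles is unlikely, and Kupffer cells readily engulf aggregates too. The mutated control gets the same pulse, so vesicle damage wouldn't create a sequence-specific difference.

So I'd expect hepatic IL-1β and TNF-α to be lower with the active decoy, while the mutated-decoy and saline groups stay similarly high. The reduction will probably be partial, since the diet keeps injuring the liver.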